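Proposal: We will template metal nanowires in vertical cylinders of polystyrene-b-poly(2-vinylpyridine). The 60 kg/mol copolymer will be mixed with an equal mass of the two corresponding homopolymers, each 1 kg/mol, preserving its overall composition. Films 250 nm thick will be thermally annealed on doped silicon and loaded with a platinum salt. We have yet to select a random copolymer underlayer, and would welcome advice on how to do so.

Review: The obvious fear with so much homopolymer is macroscopic demixing, but chains this much shorter than the blocks dissolve readily in their own domains.

I am more concerned that underlayers are normally selected with pure copolymer, whereas half of this film is additive. When an abundant component has its own attraction to a boundary, it can decide which structure forms there. Your oligomers, being rich in chain ends, may accumulate at the underlayer. A surface optimized without them could then lay the cylinders down, giving wires parallel to the wafer.

PS-b-PMMA shows such a reversal. With a large fraction of very short homopolymer, the roughly 70% styrene brush that makes neat cylinders vertical gives horizontal cylinders and mostly vertical lamellae, probably through enrichment of short chains at the substrate. Whether your polymer follows suit is an open question.

Please select the underlayer with the complete blend. Prepare a series of brush compositions, coat each at 250 nm, and use the intended anneal. Examine them by GISAXS, tracking the primary peak q* from low homopolymer loading. A dominant in-plane peak near 0.87q* would indicate horizontal cylinders. Accept a brush only if cross sections show vertical cylinders reaching the substrate.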